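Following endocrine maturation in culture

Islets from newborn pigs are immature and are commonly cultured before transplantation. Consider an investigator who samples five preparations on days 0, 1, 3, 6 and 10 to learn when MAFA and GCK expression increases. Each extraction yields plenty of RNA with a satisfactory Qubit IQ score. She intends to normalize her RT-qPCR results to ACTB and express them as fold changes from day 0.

Her baseline should be presumed degraded. On days 0 and 1, such islets typically have an electrophoretic RNA integrity number (RIN) of roughly 2 to 3. The likely source is RNase from acinar cells, most of which are gone by day 3. Later samples may thus supply more usable template without any change in transcription. ACTB cannot be trusted to cancel the effect, because messages differ in how quickly they break down.

A satisfactory IQ does not settle the matter, since this dye-based score can stay high in RNA too damaged to quantify. Support for that warning is still narrow, and she can test it by measuring IQ, RIN and reference Ct across intact and ruined samples.

Meanwhile, she should obtain a Bioanalyzer or TapeStation RIN for every extract before making cDNA. Compared days need similar values, preferably 7 or higher. Values from 5 to 7 warrant caution, and lower ones call for exclusion or recollection. If both early harvests fail, day 3 becomes the baseline, provided it passes. Her report should give each day's RIN and exclusions.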